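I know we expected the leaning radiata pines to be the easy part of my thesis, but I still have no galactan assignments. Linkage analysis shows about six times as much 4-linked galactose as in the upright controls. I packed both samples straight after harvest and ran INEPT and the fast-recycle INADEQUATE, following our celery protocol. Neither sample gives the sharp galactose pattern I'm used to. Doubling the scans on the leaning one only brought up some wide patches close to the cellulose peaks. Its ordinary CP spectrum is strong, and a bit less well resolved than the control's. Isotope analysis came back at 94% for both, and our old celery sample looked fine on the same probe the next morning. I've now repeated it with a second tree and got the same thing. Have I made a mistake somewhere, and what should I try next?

I doubt you've made a mistake. The galactan is probably there, but too rigid and disordered for the celery protocol, even in fresh wood. Celery galactan is a mobile pectic side chain, whereas leaning pines make compression wood, where it sits in a heavily lignified secondary wall. INEPT and fast recycling both favour mobile material, and those wide patches may well be your galactan. Your checks make labelling, the probe and an odd tree unlikely explanations.

Run a CP-PDSD with 30 ms mixing. This keeps transfer mostly within one residue, so you can read the whole sugar from its distinctive C4. Even with CP, INADEQUATE tends to give only fragments, because the broad lines overlap cellulose. Record compression wood and galactan-poor opposite wood from the stem's upper side, kept hydrated and under identical conditions. Your upright control should serve if you have no opposite wood. Start with about 12 kHz spinning, a 1 ms contact, roughly 80 kHz decoupling, a 2 second recycle and 7 ms of indirect evolution.

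Process both identically and scale the spectra to interior cellulose C4 at 89 ppm. Take slices at 78.5 ppm for 4-linked galactose C4 and 69.5 ppm for terminal C4, then subtract each opposite wood slice from its compression wood partner. For the backbone, expect C1 near 105 ppm, C2, C3 and C5 at 72 to 76 ppm, and C6 near 62 ppm. Overlay your celery spectrum as a guide, allowing for broader lines and small shifts. Mannan and xylan overlap here too, so look for a full galactose pattern that stays put as you vary the scaling. Opposite wood has some galactan and differs in other polymers, so don't quantify from the difference.

Before booking the long run, compare 1D CP with direct excitation at 2 and about 30 seconds. Extra intensity at those positions in CP and the long-delay spectrum supports rigid galactan, though overlap can hide it. If it shows mainly with direct excitation, intermediate motion may be spoiling both CP and the echoes, and changing the temperature by 20 °C or so should alter it.

LM5 immunolabelling of sections would independently locate the galactan. Do also confirm that the leaning tree's rotor and linkage samples both came from the darker wood on the stem's underside. If the galactan proves rigid, your empty INEPT spectra become useful evidence for the thesis.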